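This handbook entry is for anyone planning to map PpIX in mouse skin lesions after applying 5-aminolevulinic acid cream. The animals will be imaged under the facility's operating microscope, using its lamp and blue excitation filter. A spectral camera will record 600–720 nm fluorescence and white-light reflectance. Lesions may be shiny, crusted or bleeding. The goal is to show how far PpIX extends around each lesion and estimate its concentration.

Fit every pixel with a background that may slope in either direction, and let that pixel's uncertainty decide whether PpIX is shown.

1. Collect reference spectra for PpIX and its photoproducts, and image PpIX-free blanks that include shiny spots. Reflections can pass for PpIX in a simple band sum, so the blanks need to contain them.

2. Fit F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are the photoproducts. Do not restrict the sign of b₁. Although autofluorescence declines over this range, the total background can increase on the Pentero with Blue 400, and allowing for that here costs little. A baseline unable to follow an increase would probably underestimate the faint rim of a lesion.

3. When comparing background models, add a weak PpIX spectrum to the blanks and see which model returns it best. How often slopes rise is not established. Keep the free slope as the default, although a non-increasing one is right if free fits are flat or falling everywhere.

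4. Compute s²(AᵀA)⁻¹ at each pixel, using the residual variance s² and design matrix A. Multiply the standard error of a by the two-sided 99.99% t value to get h. This replaces a fixed concentration threshold, which cannot suit both clean and bleeding skin because blood raises the detection limit so much.

5. Use opacity 1 − h/a where a exceeds h, and zero elsewhere. This keeps background out of the picture, at the price of losing about half the true pixels near the limit.

6. For concentration, divide a by Rx·Rm^−0.7, with the factor held within 0.2–10. Rx is white-light reflectance at 465–485 nm, and Rm is that at 625–645 nm. Calibrate both correction and scale on this instrument with known phantoms. This step improves concentration estimates without improving detection.

7. Trace the outline of the pixels with a > h, and report it as the extent of detectable PpIX.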